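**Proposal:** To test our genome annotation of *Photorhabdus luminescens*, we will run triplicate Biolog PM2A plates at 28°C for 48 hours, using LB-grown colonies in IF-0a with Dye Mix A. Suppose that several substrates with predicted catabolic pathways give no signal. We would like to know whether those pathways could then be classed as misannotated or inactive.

**Review:** The argument treats silence under one standard condition as inability. Wherever the assay medium itself impedes the cells, intact functions can fall below detection.

Here, IF-0a is reported to inhibit *Photorhabdus* growth and respiration through an unknown mechanism, and your strain may also be unable to use inorganic nitrogen. Blank wells might therefore lead you to reject correct annotations, and would not justify either label.

Replace IF-0a with ammonium-free modified M9 salts, pH 6.8, containing 1× dye and 0.05% Casamino Acids as organic nitrogen. Dilute an 85% transmittance suspension 1:100 in this mix. Confirm beforehand that it gives strong color with 20 mM mannose and little without, and describe any remaining negatives as no respiration detected under these conditions.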